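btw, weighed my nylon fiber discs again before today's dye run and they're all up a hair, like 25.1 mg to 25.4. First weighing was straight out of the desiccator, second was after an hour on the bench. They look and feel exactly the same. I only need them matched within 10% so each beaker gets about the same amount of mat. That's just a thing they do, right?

Yes, that's normal. Nylon absorbs moisture from the air, and fine fibers do it quickly once they're out of the desiccator. Your 0.3 mg gain is about 1.2%, well inside your 10% limit, and since they all went up together, they're still matched.

Go ahead with the dye run. If you later calculate uptake per gram of mat, use the dry weights you already have.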